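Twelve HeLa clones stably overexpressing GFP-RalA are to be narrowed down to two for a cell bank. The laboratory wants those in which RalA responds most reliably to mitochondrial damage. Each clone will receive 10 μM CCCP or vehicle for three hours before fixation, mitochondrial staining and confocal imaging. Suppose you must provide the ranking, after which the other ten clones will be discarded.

Question 1. Why must you inspect images and draw two-channel line profiles before ranking anything?

They show which metric fits each clone and treatment: overlap for coincident peaks, proximity for offset ones. Expect an offset, because CCCP makes RalA form puncta mainly beside mitochondria in such cells.

Question 2. How could ranking by mitochondrial GFP intensity discard a good clone?

Puncta outside the mitochondrial mask contribute nothing. Those falling in a surrounding background region actually lower a background-normalized value, so a strong responder could finish last.

Question 3. How should clones with offset peaks be ranked?

Pass each channel through median and top-hat filters, threshold it, and average the resulting binary masks. Using a sliding window, initially 64 × 64 pixels, multiply the mean nonzero value by whichever channel-to-channel ratio is smaller. Take the mean of the nonzero window scores per image. Compare each clone with its own vehicle control in random fields from independent experiments, and bank the two with the most consistent rise, recording it as relocalization near mitochondria.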